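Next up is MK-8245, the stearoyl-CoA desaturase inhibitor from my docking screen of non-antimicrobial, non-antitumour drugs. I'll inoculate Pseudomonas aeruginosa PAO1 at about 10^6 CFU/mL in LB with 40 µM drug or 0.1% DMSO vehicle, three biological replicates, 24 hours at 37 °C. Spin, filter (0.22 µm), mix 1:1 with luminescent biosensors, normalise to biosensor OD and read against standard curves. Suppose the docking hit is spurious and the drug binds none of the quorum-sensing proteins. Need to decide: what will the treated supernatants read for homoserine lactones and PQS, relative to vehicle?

A drug that binds no quorum-sensing protein could still lower signal levels by reducing the number of producing cells, and normalising to biosensor OD would not correct for that. It would, however, need to reduce the final density or substantially delay growth. MK-8245 targets a mammalian desaturase, while PAO1 has a restrictive outer membrane, strong efflux and a FabAB route to unsaturated fatty acids that needs no desaturase. At 40 µM, with 24 hours to reach stationary phase, a meaningful deficit is unlikely. The harvest OD would confirm this.

The treated supernatant also brings up to 20 µM drug into the biosensor well, whereas the vehicle samples and standards bring none. Any effect on light production would therefore fail to cancel. It would require appreciable interference with the Lux enzymes or cellular energy supply, though, and inhibition of stearoyl-CoA desaturase gives little reason to expect either. Adding drug to vehicle supernatant just before the assay would check it directly.

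Finally, spent medium differs from the standards. LB turns alkaline and opens lactone rings, PQS can be lost with the pellet or on the filter, and a 50% supernatant may stress or saturate a biosensor. These effects could considerably distort absolute concentrations. With similar growth and matched DMSO, however, they should act alike in both arms and would not create a difference. Samples should be diluted into the responsive part of the curve so that equal readings are informative.

The treated supernatants should read about the same as vehicle, roughly 100% within ordinary assay scatter, for 3-oxo-C12-homoserine lactone, C4-homoserine lactone and PQS. A spurious docking hit should give a straightforward negative result here.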